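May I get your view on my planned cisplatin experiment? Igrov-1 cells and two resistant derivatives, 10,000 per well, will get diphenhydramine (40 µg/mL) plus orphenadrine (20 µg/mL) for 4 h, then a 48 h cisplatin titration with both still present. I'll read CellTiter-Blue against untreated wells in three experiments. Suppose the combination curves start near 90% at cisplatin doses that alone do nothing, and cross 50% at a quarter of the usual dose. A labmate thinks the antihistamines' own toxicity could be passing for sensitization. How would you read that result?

CellTiter-Blue measures the reduction of resazurin to fluorescent resorufin, so its signal reflects cell number multiplied by reducing activity per cell. The antihistamines could lower it by killing cells, slowing growth or depressing metabolism. At roughly 150 µM diphenhydramine and 70 µM orphenadrine, that is a fair concern. However, the start of the combination curve already measures these effects together. Where cisplatin alone does nothing, the full antihistamine exposure costs only about 10% of the signal. Any direct interference with the dye is included in that figure, and neither drug is an obvious fluorophore or reductant at these wavelengths.

If there were no sensitization, the combination curve would be approximately the cisplatin curve multiplied by 0.9. It would cross 50% where cisplatin alone leaves about 56%. For a Hill slope of one, that is about 0.8 times the usual dose, and for a steeper curve it is closer still to the usual dose. At a quarter of the usual dose, cisplatin alone would leave roughly 80% or more, so the combination should read at least about 72%, well above the observed 50%. To produce that crossing through independent toxicity, the antihistamines would have to remove roughly 40% of the signal by themselves, about four times what is seen.

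The result therefore reads as real sensitization to cisplatin, and the labmate's explanation accounts for only a small part of it. Normalising each line's combination curve to its own antihistamine-only level should leave roughly a threefold to three-and-a-half-fold shift. This supports enhanced cisplatin inhibition of viable-cell signal at 48 h in each line showing the pattern, although it does not identify the mechanism or distinguish death from growth arrest.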